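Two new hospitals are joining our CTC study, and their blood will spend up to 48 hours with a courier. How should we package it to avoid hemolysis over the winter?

Ship it at controlled room temperature, about 15 to 25 °C, in an insulated box with phase-change packs and no ice. The main winter danger is tubes freezing in a van or depot, which bursts red cells and damages CTCs too.

I'd buy a shipper qualified for at least 72 hours on a winter profile, with packs that change phase at about 20 to 22 °C. Condition them as the maker directs, usually so they start fully liquid in winter, because they release heat as they solidify. Stand the tubes in a padded holder inside a leakproof 95 kPa bag with absorbent, surround that with the packs, and fill the gaps so nothing rattles. Add a temperature logger beside the tubes and label the box as UN3373 where applicable. Thick foam with room-temperature gel packs is cheaper, but only suits mild overnight routes. Avoid hand warmers, which create hot spots.

For 48 hours, use a preservative tube such as CellSave or Streck, ideally whichever your existing sites use, and check it works with your assay. If you need live cells, use EDTA or ACD with a same-day or overnight courier instead. RNA work needs the faster route or a tube validated for it.

Hemolysis also starts at the draw, so ask both hospitals to use a 21-gauge needle, fill tubes completely, invert gently eight to ten times, and skip the pneumatic tube system. Have them ship Monday to Wednesday and keep boxes indoors until pickup. Mark them "Do not refrigerate or freeze", since staff often chill blood out of habit.

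Before enrolling patients, send healthy donor blood from each site in cold weather, keeping a matched tube there, and compare plasma color at 48 hours. If both are red, look at the draw. If only the shipped one is, check the logger, then add packs or book a heated van if it got cold, or improve the padding if it didn't.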